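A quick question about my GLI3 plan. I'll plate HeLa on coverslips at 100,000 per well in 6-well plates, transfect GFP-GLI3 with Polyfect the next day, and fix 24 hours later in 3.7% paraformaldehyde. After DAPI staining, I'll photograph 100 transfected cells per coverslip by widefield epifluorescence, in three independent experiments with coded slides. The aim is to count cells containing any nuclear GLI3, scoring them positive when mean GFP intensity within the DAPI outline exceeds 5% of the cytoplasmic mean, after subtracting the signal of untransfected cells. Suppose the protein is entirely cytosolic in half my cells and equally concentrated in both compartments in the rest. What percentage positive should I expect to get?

A widefield microscope illuminates the whole thickness of the cell and collects light from all of it, whether or not it is in focus. The DAPI outline is only a two-dimensional footprint, so the GFP signal inside it includes the cytoplasm lying above and below the nucleus, plus blur from the thick cytoplasm around its edge. Even a nucleus with no GLI3 at all will therefore look dimmer than its surroundings without looking black.

How does that compare with your cutoff? A spread HeLa cell has a few micrometres of cytoplasm beside the nucleus and much less at the periphery. If the layers above and below the nucleus total just half a micrometre to a micrometre, they already represent a sizeable fraction of the average cytoplasmic depth. With blur added, I'd roughly estimate that an empty nucleus reads at 20–50% of the cytoplasmic mean, possibly more. That is several times your 5% threshold.

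Subtracting untransfected cells removes autofluorescence and camera background, but this extra light comes from each transfected cell's own GFP. It scales with expression, so bright and dim cells will both pass. Coding the slides and repeating the experiment will just reproduce the same bias.

So the half with equal concentrations will score positive, and so will nearly all of the purely cytosolic half. You should expect close to 100% positive, although the true figure is 50%.

To separate the groups, I'd take confocal sections through the middle of the nucleus, measure well inside the DAPI boundary, and set the cutoff using a GFP fusion known to be excluded from nuclei, imaged the same way. The nuclear-to-cytoplasmic ratios should then fall into two clusters, one near that control and one near 1.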